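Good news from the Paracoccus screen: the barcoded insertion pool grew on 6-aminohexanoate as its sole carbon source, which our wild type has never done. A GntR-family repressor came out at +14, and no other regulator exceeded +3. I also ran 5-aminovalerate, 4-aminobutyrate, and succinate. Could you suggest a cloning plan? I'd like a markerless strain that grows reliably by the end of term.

Calling the GntR knockout sufficient would be premature, because even marginal growth scores enormously among nongrowing cells. You may need a second repressor removed.

Among regulators exceeding fitness 1 and t of 4, find one strongly enriched on the shorter substrates but not succinate. Favor one whose neighboring operon could supply steps complementing GntR's targets. Construct that deletion, the GntR deletion, and the double together, continuing even if a single shows no growth.

Precedent is slim, so test all three against wild type in replicated curves, and prefer a single that performs equally well.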